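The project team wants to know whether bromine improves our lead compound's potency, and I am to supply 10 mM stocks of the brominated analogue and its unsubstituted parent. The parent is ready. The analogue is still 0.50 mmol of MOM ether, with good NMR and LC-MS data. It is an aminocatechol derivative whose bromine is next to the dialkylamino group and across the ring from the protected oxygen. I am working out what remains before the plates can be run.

The potency ratio will only mean something if the analogue still carries its bromine, and that depends on the acid I use to unmask it. Bromine ortho to an amine and para to a new phenol is the vulnerable arrangement. Ordinary methanolic HCl could turn some of it into the parent, the very compound we are comparing against, and some into the chloro analogue. We would then credit bromine with the activity of a mixture.

The likely explanation is that acid makes ring bromination reversible. Chloride opens a route to chlorination, while bromide releases Br₂ that can put the right halogen back. So I will use HBr and supply a hydrobromide. There is very little precedent, which makes a pilot on a few milligrams worthwhile. My plan for the batch is this.

1. I will confirm that I have the free base, keep chloride out, and add no electron-rich scavenger that might consume bromine.
2. I will dissolve the 0.50 mmol in 5 mL of dry methanol, cool to −60 °C, and add 0.15 mL of acetyl bromide slowly to control the exotherm.
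3. After half an hour cold, I will allow about 12 hours at room temperature, check completion, and concentrate under vacuum without washing or extracting.
4. I will inspect the crude by LC-MS for parent, 78 below the product's ⁷⁹Br ion and lacking a halogen pattern, and for chloride, 44 below with 3:1 isotopes. NMR splitting would not distinguish the two halides.
5. I will get the HBr content by halide or elemental analysis, since even the aniline can be protonated.

Each HBr adds about 81 g/mol, so miscounting would distort the concentration and therefore the potency. Once I have the true formula weight, the milligrams needed per mL of 10 mM stock are that weight multiplied by 0.010.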